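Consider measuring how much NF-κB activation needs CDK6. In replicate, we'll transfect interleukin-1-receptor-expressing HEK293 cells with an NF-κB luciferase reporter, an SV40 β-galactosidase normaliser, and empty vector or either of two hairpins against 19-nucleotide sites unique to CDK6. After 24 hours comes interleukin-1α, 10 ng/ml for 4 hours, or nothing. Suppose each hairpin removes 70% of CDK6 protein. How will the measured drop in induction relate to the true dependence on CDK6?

Let's start with what we calculate: luciferase divided by β-galactosidase, stimulated over unstimulated, compared between hairpin and empty vector.

Could the hairpins also remove CDK4 and exaggerate the role of CDK6? The proteins are close relatives, but efficient silencing requires near-complete nucleotide pairing, and our sites are unique to CDK6. Weaker seed-mediated repression is possible, but two different hairpins are unlikely to share it. If they agree, CDK4 is an improbable explanation.

Next we look at the denominator. The SV40 enhancer contains κB sites, so interleukin-1 could raise our normaliser, and raise it more in controls than in knockdown cells. That would cancel part of the effect. However, the enhancer is already active through other factors, and β-galactosidase is stable and has been accumulating for a day. As a rough illustration, if stimulation raised it by 20% in controls and 10% after knockdown, a true 50% drop would read as about 45%. Hiding the effect would require the normaliser to be nearly as inducible as the reporter, which is unlikely in four hours. We can check this in the raw β-galactosidase values.

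Finally, we still have 30% of the CDK6. If signalling scaled directly with CDK6, we would see roughly 70% of the full effect. If the remaining protein is enough for much of the response, particularly at this strong interleukin-1 dose, we would see considerably less. Should the 70% come from a whole-culture blot, depletion in the reporter-carrying cells may be greater, narrowing that gap.

We should therefore expect the measured drop to reflect a real CDK6 contribution but understate the full dependence, mainly because knockdown is partial, with perhaps a little extra compression from the normaliser. We can treat a drop shared by both hairpins as an approximate lower bound, but cannot simply divide it by 0.7. Measuring the full dependence needs complete removal, ideally with rescue.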